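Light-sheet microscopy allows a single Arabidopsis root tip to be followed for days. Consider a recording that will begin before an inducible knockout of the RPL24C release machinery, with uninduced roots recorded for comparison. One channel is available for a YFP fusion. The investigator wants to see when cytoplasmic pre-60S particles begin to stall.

Give that channel to YFP-NOG1-1. It is normally nucleolar and, judging from yeast, leaves particles only after RPL24C. Plot background-subtracted cytosolic intensity at constant settings, watching for a climb above control traces.

Frequent sampling cannot rescue RPL24C-YFP, because every frame sums free and bound protein. Unlike its yeast and human equivalents, it starts bright in the cytosol and weakens during a block.

Imaging support remains modest, so verify retention by testing cytosolic 60S fractions for RPL24C, NOG1-1 and BUD20 enrichment with mass spectrometry.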